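An unstained zebrafish larva might hastily be scored as having no liver. When liver cells overproduce UHRF1, however, the organ persists while a stain for its natural biotin fades, probably because the cells abandon specialised functions.

Likewise, after vaccination against a self antigen, probes that bind T cell receptors can overlook tumour T cells that a cytokine assay detects. Their receptors are probably too sparse or weak. In each case, dysfunction seems to make cells harder to detect.

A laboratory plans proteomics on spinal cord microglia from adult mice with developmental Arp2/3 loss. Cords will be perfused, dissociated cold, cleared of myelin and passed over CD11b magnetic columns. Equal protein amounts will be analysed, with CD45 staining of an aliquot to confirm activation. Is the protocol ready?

Capture depends on a trait that affected cells may lose, which would favour the healthiest. The column, like the stain and the probe, could miss the cells of interest and so understate the phenotype.

Brain microglia in one such model can stay CD45-low although reactive, while splitting, for unknown reasons, into CD11b-high and markedly CD11b-low populations. CD45 is therefore an unsafe test of activation. Loss on spinal cord columns remains a suspicion, so run a pilot. Examine input and flow-through from both genotypes for live CD45-low cells lacking CD3, CD19, Ly6C and Ly6G. If mutant cells escape disproportionately, replace the columns with sorting across the whole CD11b range.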